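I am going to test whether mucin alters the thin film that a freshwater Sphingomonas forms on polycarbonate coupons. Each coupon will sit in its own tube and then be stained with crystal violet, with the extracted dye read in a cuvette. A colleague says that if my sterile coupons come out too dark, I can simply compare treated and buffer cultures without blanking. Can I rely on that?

Start by checking the raw reading of each sterile group against its matching culture. For this you need at least three coupons each in culture with mucin, culture with buffer, sterile medium with mucin and sterile medium with buffer. Match doses and volumes, and process everything together.

A sterile reading clearly above its culture cannot be that culture's background. Subtracting it gives negative biofilm, and a mucin blank above the buffer blank would also push the result toward apparent inhibition. Such oversized blanks occur with PLL lectins and Photorhabdus in plates. Your controls will show whether mucin on coupons follows suit.

Your colleague's comparison is a sensible way to ask whether staining changes. I would stop short of saying it measures biofilm better than other treatments of background, since each reading still includes whatever dye the coupon itself holds.

If either blank fails, use the direct comparison, show the sterile coupons separately, and describe any difference between mucin and buffer cultures as a change in staining.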